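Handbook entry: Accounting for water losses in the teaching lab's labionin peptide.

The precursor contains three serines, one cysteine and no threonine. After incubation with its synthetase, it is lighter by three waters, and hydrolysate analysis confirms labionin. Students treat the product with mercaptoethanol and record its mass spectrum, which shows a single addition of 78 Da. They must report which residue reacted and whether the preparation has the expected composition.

Thiol labeling can be misread when a dehydrobutyrine lies in the ring beside labionin's central residue, where it can become unusually reactive. Dehydrobutyrine comes from threonine, however, and this precursor has none. Assign the adduct to dehydroalanine in the usual way.

1. Count the dehydrations at 18.01 Da each. Three losses mean that all three serines were converted.
2. Subtract the two dehydroalanines consumed in making labionin. One should remain available to the reagent.
3. Confirm that iodoacetamide gives no 57.02 Da shift on a fresh aliquot. Ring closure leaves the mass unchanged, so the cysteine needs its own check.
4. Count the 78.01 Da additions once labeling has leveled off, because an early sample can undercount. One addition matches the prediction.
5. Locate the label by tandem MS where fragmentation allows, since intact mass gives no position.

Report one labionin and one free dehydroalanine. No linear comparison peptide is needed for this assignment.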